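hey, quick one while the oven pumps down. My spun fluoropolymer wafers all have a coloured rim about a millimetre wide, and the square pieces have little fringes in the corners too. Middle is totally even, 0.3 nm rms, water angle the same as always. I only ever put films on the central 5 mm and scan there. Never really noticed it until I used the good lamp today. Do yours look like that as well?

That's normal for spun films. The rim is the edge bead, where surface tension holds extra solution at the edge, and the colour is interference from the change in thickness. Squares get corner fringes because airflow and drying are uneven there. With an even middle, 0.3 nm roughness and your usual water angle, your central 5 mm is fine, so carry on.

- Grip pieces by the rim, and avoid dragging tweezers over it, since that can shed flakes.
- Take any thickness readings in the middle, a few millimetres clear of the colours.
- If you ever need more even area, use a larger piece, or spin faster and recheck the thickness.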